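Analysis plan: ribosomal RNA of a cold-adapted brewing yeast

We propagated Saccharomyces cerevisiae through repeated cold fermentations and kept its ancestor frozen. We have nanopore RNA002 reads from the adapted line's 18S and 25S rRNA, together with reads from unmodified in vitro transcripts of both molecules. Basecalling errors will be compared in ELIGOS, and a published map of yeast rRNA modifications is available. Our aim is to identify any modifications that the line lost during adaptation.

We will first sequence the ancestor and process it identically, because a missing call is informative only at a site detectable in wild type. Subtracting our calls from the published map would count blind spots as losses.

Detectability will be assigned to individual sites, since chemistry does not settle it. In E. coli, this workflow normally calls 23S m6A2030 but misses m6A1618, all three m5C sites and m4Cm1402. An absent A2030 call therefore suggests reduced RlmJ methylation, whereas an absent A1618 call says nothing. Results from other laboratories are mixed even for that pattern, so the analyst must check each yeast site in our own ancestor.

1. Calculate the odds ratio as (native errors / native correct calls) divided by (transcript errors / transcript correct calls). Begin with a ratio of at least 2.5 and an adjusted P of at most 0.00001. Tune both on the ancestor's known sites, then apply them to both strains.
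2. Inspect about five nucleotides on each side of every site. A nearby signal may come from the known modification and does not establish a new one.
3. Label an uncalled site undetermined if the ancestor also lacks the call or coverage is poor. Label it a candidate loss or reduction if it is well covered and called in the ancestor.
4. Compare each candidate's error rates across the three samples. A rate matching the transcript supports loss, an intermediate rate suggests partial modification, and an ancestral rate suggests a threshold artefact. These rates are only semiquantitative.
5. Examine the responsible enzyme or guide RNA gene and its promoter. Confirm by a suitable site-specific assay, such as oligonucleotide mass spectrometry for methylations, with knockout and complemented controls where feasible.

Blind spots will be listed separately and assessed by another technique. Any change of sequencing chemistry, basecaller or detection program will require fresh calibration.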